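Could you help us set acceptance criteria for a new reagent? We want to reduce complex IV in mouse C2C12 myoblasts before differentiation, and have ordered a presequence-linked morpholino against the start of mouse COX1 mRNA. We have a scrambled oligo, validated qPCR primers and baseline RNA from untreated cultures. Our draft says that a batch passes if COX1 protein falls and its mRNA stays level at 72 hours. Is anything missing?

Remove the requirement for level mRNA, because it could fail a working batch. Although morpholinos do not cut their targets, one that blocks COX1 translation can cause a swift, deep loss of the transcript in cultured human cells. That evidence comes from a single line, so you will have to find out whether mouse myoblasts follow suit. Testing isolated mitochondria won't answer this, as silencing there leaves the RNA level intact.

1. Make sure the oligo targets approximately the first 40 nucleotides. Begin near 2 µM with an endosomal delivery reagent and titrate in your myoblasts.
2. Make selective loss of COX1 synthesis your pass criterion. Stop cytosolic translation with emetine and label new mitochondrial proteins, starting about three hours after delivery. Existing protein takes days to decline.
3. Harvest RNA at 6, 24, 48 and 72 hours. Base specificity on the first two days, since untargeted messages may slip later.
4. Compute ΔCt as target Ct minus reference Ct, subtract the control ΔCt, and report 2^(−ΔΔCt). Do this with a nuclear reference and several untargeted mitochondrial messages. A fall against both, with stable mitochondrial DNA copy number, is selective and should not be written off as toxicity.
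5. Order a second morpholino complementary to a site about 200 nucleotides in. Confirm that it leaves translation running, and expect it to preserve the mRNA. Your scramble never binds, so it cannot test whether binding alone matters.
6. Measure synthesis and RNA after thiamphenicol, with and without the blocker. Depletion by the drug but not the internal oligo would support impaired translation, the proposed cause. Don't make this a pass requirement: laboratories disagree, without explanation, on whether ribosome inhibitors send COX1 mRNA down, up or nowhere.

Repeat this validation for any other transcript, since some can be well silenced while their RNA holds steady.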